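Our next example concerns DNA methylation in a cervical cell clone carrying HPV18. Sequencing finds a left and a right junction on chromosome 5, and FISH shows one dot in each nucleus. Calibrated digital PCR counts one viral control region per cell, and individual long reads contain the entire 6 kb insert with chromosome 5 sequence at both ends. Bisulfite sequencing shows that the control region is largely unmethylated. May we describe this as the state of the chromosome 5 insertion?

One copy per cell, read through from flank to flank, is the detail that decides this. With dozens of copies, you would hesitate, because an array made solely of virus can escape junction calling and share a FISH dot with the mapped one. Your methylation value would then blend the two. In this clone, the only control region counted is the one already located. So yes, we may. Check bisulfite conversion as always, calculate the methylated fraction at each CpG, and assign the result to chromosome 5 without further structural work.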